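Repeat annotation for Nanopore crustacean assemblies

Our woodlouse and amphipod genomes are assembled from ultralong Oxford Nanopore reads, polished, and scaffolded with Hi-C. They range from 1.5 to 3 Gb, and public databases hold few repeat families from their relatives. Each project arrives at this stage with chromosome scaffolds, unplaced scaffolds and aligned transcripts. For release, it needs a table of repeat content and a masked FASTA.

Steps 2 to 5 matter most. RepeatModeler looks for dispersed elements and RepeatMasker's internal tandem search favors short motifs, so together they can give a believable total while omitting most satellite DNA.

1. Run RepeatModeler with LTR discovery, add curated Dfam families for the clade, and run RepeatMasker. Public libraries alone cover these animals poorly.

2. Turn interspersed hits into Ns in a scratch copy, so the next search cannot recount them.

3. Search that copy with standalone Tandem Repeats Finder, one job per scaffold: `trf scaffold.fa 2 7 7 80 10 50 500 -d -h -l 10`. Because units can be longer than 500 bases, retry one chromosome with a maximum period of 2000 and adopt it if coverage rises appreciably.

4. Subtract one from each start to make BED intervals, then sort and merge, since one array often appears at several periods. Calculate total repeats as the length of the union with RepeatMasker intervals divided by assembly length. Give the extra tandem bases their own row.

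5. Apply the union to the original FASTA with `bedtools maskfasta -soft`, so gene prediction uses the same repeats as the table.

6. Run an independent pipeline such as HiTE and give class percentages as ranges. Matching interspersed totals can conceal quite different LINE shares. Mark best-guess TEclass labels as provisional.

7. Dot-plot unmasked stretches to catch remaining periodicity. Plot tandem and interspersed density separately, since arrays may cluster near chromosome ends.

8. Summarize unplaced scaffolds apart, as they may be mostly repeats. Check the taxonomy of long, nearly repeat-free ones before counting them, because they may be bacterial.

9. Verify that transcript-supported coding exons largely escape the new mask, since its effect on prediction accuracy has not been established.

Measure the gain for every species. It may be negligible or a substantial fraction of the assembly.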